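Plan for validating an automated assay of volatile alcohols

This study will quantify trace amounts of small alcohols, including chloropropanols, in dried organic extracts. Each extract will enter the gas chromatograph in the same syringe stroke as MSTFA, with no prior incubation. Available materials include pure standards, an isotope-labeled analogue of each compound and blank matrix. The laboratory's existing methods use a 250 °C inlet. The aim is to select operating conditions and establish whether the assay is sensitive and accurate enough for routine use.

Inlet temperature will be the primary variable, with 100 °C as the starting candidate. The customary 200–250 °C probably drives off MSTFA, which boils near 130 °C, before silylation is complete. Excessive cooling instead weakens reaction and transfer and increases scatter. The mechanism is inferred and findings vary among laboratories, so the optimum will be verified here.

1. Initial injections will consist of 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract. Conditions will be 60 seconds splitless, 1.5 mL/min helium and an oven at 60 °C, with a deactivated retention gap and propylene carbonate as keeper.

2. A fully converted reference will be prepared from equal volumes of standard and MSTFA, heated for 60 minutes at 70 °C in an unpierced vial.

3. The endpoint will be apparent yield = (co-injection area / amount injected) / (reference area / amount injected). Ratios to labeled analogues will be excluded from optimization because they cancel the losses of interest.

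4. The inlet will be tested in quadruplicate at 50, 75, 100, 125, 150, 200 and 250 °C. The yield and precision of the limiting analyte will determine the choice. We anticipate yields below one half even at the optimum.

5. Where the hardware permits, we will also evaluate a 2 °C/s ramp from 60 to 250 °C with 120 seconds splitless. This may recover roughly half to most of the reference response, depending on the compound.

6. For quantification, labeled analogues will be added before extraction, and calibrants will undergo the same injection as samples, compensating for incomplete conversion.

Acceptance will require satisfactory matrix spikes at the reporting limit and clean blanks after high standards, as keeper and residues can accumulate in a cool inlet. Any change of liner, reagent or analyte will trigger another scan. Should complete conversion prove necessary, we will derivatize in vials at about 70 °C for at least 45 minutes, which removes the need for a cool inlet.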